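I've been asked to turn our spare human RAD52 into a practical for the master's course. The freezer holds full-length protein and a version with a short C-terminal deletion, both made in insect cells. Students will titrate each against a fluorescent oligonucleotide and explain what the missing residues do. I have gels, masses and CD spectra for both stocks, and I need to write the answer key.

RAD52 binding curves can blend open and closed rings, which my records can't distinguish. Closed rings can bind about tenfold more weakly, lack RPA stimulation and accumulate after C-terminal deletions, so my key could teach the wrong mechanism. Labs disagree, sometimes finding only closed rings, so I'll check both stocks. I'll run Resource S (25 mM HEPES pH 7.0, reductant, 0.2–0.6 M NaCl), expect open rings first, and confirm by electron microscopy. Then I'll titrate matching forms, ideally open, at equal ring concentrations. If a defect disappears after separation, my answer will be control of ring opening.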